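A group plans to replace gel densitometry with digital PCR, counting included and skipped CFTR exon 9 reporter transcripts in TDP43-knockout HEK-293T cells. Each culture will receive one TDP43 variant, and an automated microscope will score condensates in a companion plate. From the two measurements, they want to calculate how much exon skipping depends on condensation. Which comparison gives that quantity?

Let S be skipped copies divided by skipped plus included copies. At matched expression, define a variant's retained activity as R = (S of variant − S of deletion) / (S of wild type − S of deletion), where the deletion lacks the C-terminal domain.

The deficit, 1 − R, includes everything the substitutions disturb. It measures the need for condensation only if they disturb nothing else, however precisely the copies are counted.

Replacing all aromatics flanking the conserved helix brings R close to zero in these cells. However, changing only the two tryptophans to serine lowers R substantially while droplets persist. The all-aromatic deficit therefore includes a contribution separate from droplet formation.

Changing only the phenylalanines to serine blocks visible condensation and leaves R a little below one. It follows that most activity survives without bulk condensation, whether or not submicroscopic assemblies remain.

Reporter values do not transfer directly to native transcripts, on which all-aromatic mutants retain substantial activity. The group should therefore calculate R for the phenylalanine mutant, both on the reporter and on endogenous targets in stable lines with 2–4 µM nuclear TDP43.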